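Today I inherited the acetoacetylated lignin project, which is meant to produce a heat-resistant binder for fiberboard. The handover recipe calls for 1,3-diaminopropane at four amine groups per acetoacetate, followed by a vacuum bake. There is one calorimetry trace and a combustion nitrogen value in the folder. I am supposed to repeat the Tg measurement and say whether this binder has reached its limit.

I can't call this the limit from one generous feed. That reasoning suits long diamines, whose Tg saturates. Here a dangling amine can apparently bite back on its own enamine, making a six-membered aminal that stays through baking and ties nothing together. The nitrogen value could look perfect regardless. Less diamine may therefore raise Tg. I'll prepare ratios of 1.0, 1.2, 1.6, 2.0 and 2.5, with a long-spacer series alongside, and look for a peak. The evidence comes from a different polymer, so I'll also check whether swelling increases wherever Tg drops.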